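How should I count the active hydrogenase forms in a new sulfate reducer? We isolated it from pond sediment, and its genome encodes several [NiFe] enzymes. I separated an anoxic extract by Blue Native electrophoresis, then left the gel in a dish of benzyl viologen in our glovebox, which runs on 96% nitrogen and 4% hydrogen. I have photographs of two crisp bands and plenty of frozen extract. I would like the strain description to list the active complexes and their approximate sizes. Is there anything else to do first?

Reporting two forms could leave out active complexes, possibly even a dominant one. Your glovebox dissolves only about 30 µM H2, compared with 800 µM under the pure gas. Hydrogen both feeds the reaction and helps reactivate oxidized [NiFe] enzymes, and complexes differ in how well they tolerate a shortage.

Run duplicate chilled, anoxic gels, including a deletion strain if you can obtain one. In the glovebox, seal one gel in a gas-tight vessel with anoxic buffer and 1 mM benzyl viologen. Flush it with 100% H2 at a safely vented station and keep it under that gas throughout. Photograph it unopened until no further bands emerge. This gel provides your list. Stain its twin in glovebox gas with the same load, dye and time to see which forms need more hydrogen. Record apparent masses and identify the bands by mass spectrometry.

The evidence for hidden forms is qualitative and comes from one cyanobacterial enzyme, so let the paired gels decide for your isolate. Pure hydrogen shows what can be active, which may exceed what works in sediment.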